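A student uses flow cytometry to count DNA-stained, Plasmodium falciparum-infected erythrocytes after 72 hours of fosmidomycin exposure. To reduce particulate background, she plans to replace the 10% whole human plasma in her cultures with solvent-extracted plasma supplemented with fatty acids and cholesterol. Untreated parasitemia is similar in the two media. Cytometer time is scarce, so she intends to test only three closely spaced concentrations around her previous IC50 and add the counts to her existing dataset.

Question 1. Are her three concentrations likely to locate the IC50?

No. All three may lie above it, because she should expect the IC50 to fall to roughly a third. Parasites whose isoprenoid synthesis is inhibited can phosphorylate external prenols and attach the products to proteins. Plasma diluted to 10% still contains enough protective lipid, probably geranylgeraniol, to matter. Fatty acids and cholesterol restore growth without restoring this protection. The change is biological, so it applies to cell counts as much as to plate-reader signals, despite the drug's negligible protein binding.

Question 2. What should she run before combining any data?

She should divide each donor's plasma into whole and extracted portions, so that donor variation cannot hide the shift. She should dialyze out the solvent and add 30 µM palmitate, 30 µM oleate and 6 µM cholesterol to the extracted medium. If her old IC50 is W, the new pilot should run in twofold steps from W/48 to 16W/3, with adjustments until both plateaus are visible.

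She should culture and count each pair together, calculate R = IC50(whole)/IC50(extracted) for each donor, and report exp(mean ln R). The threefold expectation has little evidence across donors and strains, so her own ratios take priority. Results from the two media should stay separate.

Question 3. How can she check the cause, and has extraction removed it entirely?

Adding 5 µM geranylgeraniol should raise the IC50, possibly by more than an order of magnitude, so those wells need higher drug concentrations. A prenol kinase knockout, if available, should show no rescue and little extraction effect. Its range should extend far lower, allowing for about tenfold greater sensitivity in plasma. Equal shifts in both lines would suggest another cause, such as solvent carryover.

She should expect the knockout to remain more sensitive after extraction, since residual lipid or erythrocytes may still supply the normal line. Lipid-rich albumin would not give a salvage-free baseline either, because it contains geranylgeraniol.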